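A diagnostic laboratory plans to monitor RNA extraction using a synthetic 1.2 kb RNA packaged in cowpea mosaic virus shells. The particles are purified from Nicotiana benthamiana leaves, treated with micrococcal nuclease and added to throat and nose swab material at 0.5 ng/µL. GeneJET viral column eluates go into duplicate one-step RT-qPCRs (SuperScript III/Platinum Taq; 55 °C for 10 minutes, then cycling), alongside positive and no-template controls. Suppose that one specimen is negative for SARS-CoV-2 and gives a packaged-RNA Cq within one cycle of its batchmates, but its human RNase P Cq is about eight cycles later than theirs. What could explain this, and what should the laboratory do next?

The obvious reading is that extraction and amplification worked but the swab collected very little human material. The packaged RNA is added in a fixed amount, so it reports on recovery and inhibition, whereas RNase P comes from the patient and also depends on sampling. Eight cycles corresponds to roughly 250-fold less human template.

That reading would be undone if the packaged control could give a normal signal despite failed extraction. Might intact particles reach the reaction and release their RNA on heating? Some release is plausible if particles are added directly to a reaction, but here only column eluate is tested. The particles would have to survive chaotropic lysis, stay on the silica through the washes, elute, and open in time for reverse transcription at 55 °C, since RNA freed at the later denaturation step comes too late. They would also have to yield, by coincidence, within about twofold of the signal from properly extracted batchmates. That combination is very unlikely. A binding or elution failure would lose the control along with the human nucleic acid, and inhibition severe enough to cost eight cycles should delay the control too.

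The shortfall therefore most likely arose before the spike was added. Poor swabbing is the leading explanation, although poor release from the swab or degradation during transport could give the same pattern. Any of these could also have left too little viral RNA to detect.

The laboratory should confirm that the RNase P duplicates agree, review the collection and transport records, report the specimen as inadequate or inconclusive under its acceptance criteria, and request a fresh swab. Re-extraction cannot recover material that was never collected. The first reading holds: the extraction worked, but the specimen is too poor to support a negative SARS-CoV-2 result.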